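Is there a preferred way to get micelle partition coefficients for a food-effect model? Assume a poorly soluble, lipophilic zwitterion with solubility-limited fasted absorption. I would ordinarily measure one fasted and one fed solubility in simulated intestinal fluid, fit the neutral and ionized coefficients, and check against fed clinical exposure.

Put oleic acid and cholesterol in both media: respectively 0.53 and 0.027 mg/mL for FaSSIF (pH 6.5), and 6.5 and 0.72 mg/mL for FeSSIF (around pH 5). Equilibrate for 24 hours at 37 °C and fit that pair by itself.

With GSK3640254, oleic acid removes about half the fasted solubility, and standard coefficients pass your fed check while overshooting fasted exposure and understating the food effect. Supplementing improves its fasted prediction without capturing fed pH dependence.

That gain isn't established for other zwitterions, so run standard media alongside. Unless both states match within replicate error, proceed with the supplemented fit.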